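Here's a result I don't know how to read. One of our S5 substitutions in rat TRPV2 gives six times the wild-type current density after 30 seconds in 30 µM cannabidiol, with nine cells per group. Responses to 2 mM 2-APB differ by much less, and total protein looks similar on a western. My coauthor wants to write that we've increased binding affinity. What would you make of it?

I'd write that the substitution enhances the CBD response, because one concentration at one time point can't establish affinity. There are three main explanations, likeliest first:

1. The channel opens more easily. CBD is a weak activator, leaving plenty of room for improvement, while 2 mM 2-APB may be near its ceiling. Run a full 2-APB curve and check basal current. A left shift or more basal activity would support a general gating change.

2. CBD acts faster or more potently. S5 lines its pocket, so altered binding is plausible, but wild type may simply be further from steady state at 30 seconds. Check whether your existing traces are still rising, then try longer applications from 0.3 to 30 µM. If they still won't level off, one agonist-free heat ramp to about 60 °C, followed by recording at 42 °C, may sensitize and speed the response. Check each construct's heat threshold and current at 42 °C first, since mutations can alter both.

3. More channel reaches the surface. A total western misses this, although the smaller 2-APB difference argues against it as the whole story. Normalize CBD to 2-APB within each cell, and check that series resistance isn't compressing the large currents. Surface biotinylation can settle any remaining doubt.

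I'd do the 2-APB curve first. Even a lower CBD EC50 wouldn't prove tighter binding, since EC50 also depends on gating. For now, you could say, "The substitution increased CBD-evoked current density sixfold (30 µM, 30 s), with a smaller effect on 2-APB responses."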